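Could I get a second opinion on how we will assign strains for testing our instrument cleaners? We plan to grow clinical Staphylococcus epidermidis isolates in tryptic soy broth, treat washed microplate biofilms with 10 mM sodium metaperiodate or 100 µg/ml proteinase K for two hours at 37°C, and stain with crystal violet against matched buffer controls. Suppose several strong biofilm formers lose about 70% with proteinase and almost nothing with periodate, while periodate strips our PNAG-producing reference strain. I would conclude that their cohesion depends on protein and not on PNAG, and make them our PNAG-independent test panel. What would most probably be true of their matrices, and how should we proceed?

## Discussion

A 70% loss with proteinase K against matched buffer is good evidence that protein holds these biofilms together, which is plausible in S. epidermidis given Aap and Embp. The buffer controls account for washing losses, and the stripped reference shows that the periodate is active. The weaker step is reading no detachment as no need for PNAG.

What does periodate actually do to this polymer? It opens the sugar rings between carbons 3 and 4, leaving aldehydes, without directly cutting the glycosidic bonds. Those aldehydes can react with amines, including protein lysines. That is the chemistry used to couple glycoproteins to antibodies, so in a protein-rich matrix the intended dispersant could act as a fixative. A reference biofilm made mostly of PNAG might fall apart while a mixed one stays attached and stains normally, though such resistance in PNAG-dependent biofilms varies between labs, and some find none. The reference therefore doesn't exclude this, and crystal violet cannot distinguish untouched matrix from oxidized, crosslinked matrix.

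Does the proteinase result rescue the assignment? I don't think so, because a network needing both protein and PNAG could collapse when either is cut. Both kinds of strain could give exactly this pattern, and mislabeling them would distort the comparison of cleaners.

I expect these matrices to be protein dependent, and some may well lack PNAG, but there is a real risk that others also rely on it. I am confident of the chemistry, though unsure how many isolates it would mislead on. Before naming the panel, I would treat parallel biofilms with dispersin B, which hydrolyzes PNAG without that oxidation, using the same reference and matched buffer. Isolates that resist it while remaining proteinase sensitive can join the PNAG-independent panel, and those dispersed by both enzymes should be classed as mixed.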